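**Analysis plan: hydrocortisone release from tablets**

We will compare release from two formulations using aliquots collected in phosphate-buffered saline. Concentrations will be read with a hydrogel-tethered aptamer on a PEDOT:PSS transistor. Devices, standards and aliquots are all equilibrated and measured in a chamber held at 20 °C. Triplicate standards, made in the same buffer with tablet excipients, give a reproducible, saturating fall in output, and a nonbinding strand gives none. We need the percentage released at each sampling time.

Concentrations will be calculated from the existing standard curves. With a neutral analyte such as hydrocortisone, the signal comes from the aptamer changing shape, so a curve can lose its validity, or even have the wrong sign, when used at another temperature. Here, standards and unknowns are both read at 20 °C, where the response is already clear. No temperature screen is needed.

For each device, we will fit S = Smax·c/(K + c), where S is the signed change from baseline, c is concentration, Smax is the negative plateau and K is the apparent dissociation constant. Each aliquot will be applied after the baseline stabilizes and read about 15 minutes later, in triplicate. Its concentration will be c = K·S/(Smax − S), using that device's parameters. Aliquots near saturation will be diluted in the same medium and read again.

After correcting for dilution and withdrawn volume, we will express the amount released as a percentage of the labeled dose. We will report each formulation's mean and confidence interval at each time, treating the tablet as the experimental unit.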